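A microbiologist would naturally assume that deleting an export adaptor affects only the proteins that use it. Yet *Legionella* without the adaptor IcmS destroys a core secretion component as growth ends. Export falls broadly, and the adaptor's role is overstated.

Similarly, a biochemist expects a catalytic aspartate mutation merely to switch off a yeast lipid pump. It also sharply reduces the yield of both subunits, for reasons still unsettled. Both alterations reach beyond their intended function.

**Worked case**

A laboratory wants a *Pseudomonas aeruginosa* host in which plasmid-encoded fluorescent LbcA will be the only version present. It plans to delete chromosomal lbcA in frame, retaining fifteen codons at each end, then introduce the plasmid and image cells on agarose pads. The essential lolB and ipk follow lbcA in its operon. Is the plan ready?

The products at risk, corresponding to the secretion component and the pump subunits, are LolB and Ipk, although the mechanism would differ. If deletion lowers their expression enough, only wild type survives, and LbcA appears essential. Introducing the fluorescent version first would not repair that shortage.

The allele should be redesigned, since a preserved reading frame does not assure downstream expression. Limited evidence indicates that lbcA cannot be deleted in frame but can be replaced with aacC1, solely in the operon's orientation. The cassette's promoter may be responsible. Include that promoter, exclude terminators, and preserve lolB's ribosome-binding site and start codon. Counterselect with gentamicin and verify loss of the vector and native gene. Keep the cassette permanently, choosing a different marker for the imaging plasmid.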